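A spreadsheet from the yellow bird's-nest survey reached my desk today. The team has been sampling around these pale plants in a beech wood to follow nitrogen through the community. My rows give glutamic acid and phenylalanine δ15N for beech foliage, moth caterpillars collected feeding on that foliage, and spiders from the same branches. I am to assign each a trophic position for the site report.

The survey's name makes me pause. Plants that live off fungi enrich their phenylalanine well beyond their source, so they need each amino acid compared separately with neighbours and fungus. However, my samples are an autotrophic tree and animals from its canopy, with no such plant in the chain. Phenylalanine should therefore track the baseline while glutamic acid rises at each feeding step.

I will apply TP = (Glu − Phe + 8.4)/7.6 + 1 as normal, anticipating about 1 for beech, 2 for caterpillars and 3 or somewhat more for spiders.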